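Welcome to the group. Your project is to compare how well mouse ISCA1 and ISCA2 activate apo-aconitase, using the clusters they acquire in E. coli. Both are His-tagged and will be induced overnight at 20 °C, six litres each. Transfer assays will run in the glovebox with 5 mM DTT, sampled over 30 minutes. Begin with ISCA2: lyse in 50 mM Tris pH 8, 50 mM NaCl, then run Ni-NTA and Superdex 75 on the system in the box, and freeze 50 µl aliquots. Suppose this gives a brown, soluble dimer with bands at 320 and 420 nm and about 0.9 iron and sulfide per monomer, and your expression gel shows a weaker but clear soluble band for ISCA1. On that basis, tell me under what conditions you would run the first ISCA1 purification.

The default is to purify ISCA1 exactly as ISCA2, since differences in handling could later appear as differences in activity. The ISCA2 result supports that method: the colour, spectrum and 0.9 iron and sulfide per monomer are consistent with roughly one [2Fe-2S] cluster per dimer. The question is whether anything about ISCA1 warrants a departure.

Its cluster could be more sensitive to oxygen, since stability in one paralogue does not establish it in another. By the same logic, ISCA2's good behaviour in the box does not establish that ISCA1 will tolerate purification there. Must the two share an atmosphere at all? The comparison requires soluble donors with defined clusters, assayed under identical conditions, and those can be reached by different purifications.

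This permits a departure without predicting that one is needed. The deciding fact is empirical, and nothing in the stated results hints at it: His-tagged mouse ISCA1 can come out of solution during anaerobic purification, whereas in air it can remain soluble with nearly one transferable [2Fe-2S] cluster per dimer. The behaviour is unexplained and may depend on construct or buffer, and laboratories report mixed effects of air on other clusters, so it needs local verification.

The first ISCA1 purification should therefore divide the pellet equally between bench and glovebox, using cold 50 mM Tris pH 8 and 50 mM NaCl, Ni-NTA and Superdex 75 for both. If both halves stay soluble, matching spectra allow a choice by cluster yield, while differing spectra favour the anaerobic half. If only the bench half survives, it should be used once its loading is measured and Mössbauer spectroscopy confirms the cluster type. Both donors should then be assayed in the box with 5 mM DTT at equal cluster concentrations.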